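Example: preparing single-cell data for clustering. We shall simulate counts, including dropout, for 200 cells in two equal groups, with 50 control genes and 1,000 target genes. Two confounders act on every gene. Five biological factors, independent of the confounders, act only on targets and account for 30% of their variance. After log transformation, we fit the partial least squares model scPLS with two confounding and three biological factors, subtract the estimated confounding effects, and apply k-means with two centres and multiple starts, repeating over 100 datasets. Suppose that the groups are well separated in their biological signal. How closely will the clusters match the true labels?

scPLS identifies confounders as variation shared by control and target genes, and uses its biological factors to describe further structure found only in the targets. Only the confounding component is subtracted, so biological variation stays in the data whether or not it has been modelled.

We have fitted three biological factors where five exist. Could the other two be mistaken for confounders and removed? For that to spoil the clustering, they would have to carry much of the group difference and displace the true confounders from the fit. Here the three fitted factors will take the strongest biological directions, including a well-separated group contrast. The remaining two have no loadings on the controls and are independent of the confounders, so they should stay largely in the residuals, which we keep.

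The clusters should therefore match the true labels closely, with nearly all cells correctly assigned in most of the 100 datasets and an adjusted Rand index near 1. Dropout and counting noise may misplace an occasional cell near the boundary.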